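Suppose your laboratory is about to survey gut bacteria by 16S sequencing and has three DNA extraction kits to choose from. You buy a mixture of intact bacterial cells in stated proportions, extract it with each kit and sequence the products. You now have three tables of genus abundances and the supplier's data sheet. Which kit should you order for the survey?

Each table is the product of a cell preparation, an extraction and a sequencing workflow, and any of these can shift the proportions. If you simply pick the closest match, you may reward a kit for cancelling a quirk of the preparation. ATCC's 20-strain cell mix can give over 30% *Bacillus* against a nominal 6%, even with methods that work well elsewhere. The cause is unknown and the evidence is limited, so check your own lot.

You therefore need two whole-cell mocks from different suppliers, extracted at least in duplicate with every kit. For each organism, multiply cell fraction by 16S copy number and divide by the sum of those products. Then divide observed by expected shares, genus by genus. Staying within about threefold is achievable.

Now read the pattern. A kit that fails both mocks while others pass is suspect. When all kits severely distort one mock in the same way but recover the other, report the distorted mock and rank on the other. When everything fails, examine the shared steps.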